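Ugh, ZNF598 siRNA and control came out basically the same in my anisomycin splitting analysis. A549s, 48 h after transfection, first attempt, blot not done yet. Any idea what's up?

Most likely there's still enough ZNF598 around. It's an enzyme, so a partial knockdown can leave plenty of activity, and 48 hours may be too early. Do the blot before another gradient, ideally on leftover lysate, with 100, 50, 25 and 10% control loadings. You want roughly 90% depletion. If it falls short, reverse transfect two separate siRNAs at 10 to 20 nM, repeat at 48 hours and harvest at 72 to 96 hours, keeping the cells subconfluent.

Next, check what your analysis scores. If it's halfmer shoulders, anisomycin can produce those even with no ZNF598 at all, which would hide a good knockdown. Reanalyse for polysome loss and 60S and 80S gain, comparing each siRNA with its own untreated sample. Knockdown should blunt all three, though how much in A549s is uncertain.

Dose is the other suspect, since high anisomycin freezes nearly all ribosomes and produces few collisions. If your control barely shifts with drug, try 0.2, 0.5 and 2 µM for 15 to 30 minutes.

The quickest functional check is an eS10 ubiquitination blot with and without drug, using 10 to 20 mM NEM in the lysis buffer. If the modified band persists after knockdown, you need deeper depletion or a CRISPR pool. If it disappears but the profiles still match, switch to RNase-resistant disomes or a poly(A) reporter. One unverified attempt doesn't count against the biology yet.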